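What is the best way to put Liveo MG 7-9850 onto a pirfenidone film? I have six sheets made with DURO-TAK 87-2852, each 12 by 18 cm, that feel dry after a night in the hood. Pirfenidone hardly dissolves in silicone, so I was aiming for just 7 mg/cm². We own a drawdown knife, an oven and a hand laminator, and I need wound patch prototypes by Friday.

Use the knife to coat uncured Liveo straight onto your films, and save the laminator for adding a polyethylene liner afterward. Silicone that has set before meeting the acrylic may stay on the skin when the patch comes off. Wetting the surface first appears to be what anchors it.

Two parts of your plan threaten the cure. A film that feels dry can still hold solvent, so give yours about an hour at 80 °C and verify that less than 1% remains. Also, 7 mg/cm² is too thin, and even 10 is a gamble. Aim for 15–20. Pirfenidone release should change little between 10 and 20 despite its low solubility, although the evidence is slim enough that you should compare two thicknesses yourself.

Tape one cooled sheet flat, combine equal parts of the silicone, remove bubbles and coat within half an hour. Give it 10 minutes at 100 °C. Weigh punches with and without silicone to confirm the added mass per area. If a sample peels from glass without leaving gel, and its drug assay passes, coat the other five.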